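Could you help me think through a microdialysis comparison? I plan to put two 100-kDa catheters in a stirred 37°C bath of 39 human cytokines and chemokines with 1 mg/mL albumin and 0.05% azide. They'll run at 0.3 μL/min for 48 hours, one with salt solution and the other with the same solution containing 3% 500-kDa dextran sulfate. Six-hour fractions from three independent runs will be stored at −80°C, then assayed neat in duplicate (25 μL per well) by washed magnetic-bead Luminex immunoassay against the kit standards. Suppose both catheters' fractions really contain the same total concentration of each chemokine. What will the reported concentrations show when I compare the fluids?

The sulfate on your dextran matters, because it makes the polymer heparin-like, and most chemokines bind such polyanions. At 3%, you have roughly 60 μM polymer carrying over 100 mM sulfate groups, against chemokines presumably at nanomolar levels or below. Adding beads dilutes it only about twofold, leaving binding sites far above typical nanomolar to micromolar dissociation constants. Neither chemokines nor albumin will saturate them.

High-affinity antibodies can pull some chemokine free, and some epitopes will remain exposed. However, capture takes place with the polymer present, so washing afterwards cannot recover what was missed. The kit standards face no such competition.

Volume is a smaller concern. Each fraction is nominally 108 μL and you need 50 μL, so ultrafiltration from the salt catheter would have to remove over half.

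I would expect the reported concentrations to differ despite equal totals, most likely reading lower in dextran sulfate for strong heparin binders such as CCL5, CXCL10 and CXCL12. Others may change little or gain background, so the size needs measuring for each analyte. Spike identical standards into both fluids, include blanks, and use matrix-matched curves. If you only need osmotic support, neutral 500-kDa dextran avoids the charge problem.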